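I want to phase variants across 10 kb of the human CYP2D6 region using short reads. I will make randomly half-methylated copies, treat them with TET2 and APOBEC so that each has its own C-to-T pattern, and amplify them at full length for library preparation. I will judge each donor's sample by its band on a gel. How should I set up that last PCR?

A blank lane from an ordinary PCR could make you discard good DNA as damaged. Converted templates this long amplify poorly or not at all with standard dNTPs, but efficiently with 5-methyl-dCTP. Use it after conversion as well as when making the methylated copies; it pairs with G, so your patterns survive.

The evidence is a passing observation at one locus, and the cause is unknown. Split one converted sample between reactions with and without it, matching total cytosine nucleotide, magnesium and cycling. Keep it if the 10 kb band is stronger, and otherwise omit it.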